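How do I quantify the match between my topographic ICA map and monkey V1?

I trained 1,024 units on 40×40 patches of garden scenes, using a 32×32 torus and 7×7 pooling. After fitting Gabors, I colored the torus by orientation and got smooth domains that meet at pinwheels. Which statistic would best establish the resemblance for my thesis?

First find out whether those domains exist in visual space. Monkey V1 is smoothly retinotopic, but your torus is likely to be so only in small pieces. Those pieces overlap in the image, and their orientations can end up thoroughly intermixed.

Discard units with mean absolute fit error above 12.5% of the filter's range. Make an unsmoothed scatterplot of the remaining Gabor centers, with orientation as hue. This is the map to judge.

For a statistic, divide orientation into K equal ranges, using K = 4, 5 and 6. Histogram each range's M centers into B equal spatial bins, with B near M. Calculate D = Σ p log(pB), where p is a bin's share and empty bins add zero. Find its percentile among 10,000 uniform random sets of M points in the same area.

A middling percentile means no detectable domains, and the bottom 5% means more even spacing than chance. A high one needs a control that shuffles orientations among fixed centers.

Expect the model to fail. The evidence covers a narrow range of images, though, so test your own run, and confirm that you can recover simulated domains.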